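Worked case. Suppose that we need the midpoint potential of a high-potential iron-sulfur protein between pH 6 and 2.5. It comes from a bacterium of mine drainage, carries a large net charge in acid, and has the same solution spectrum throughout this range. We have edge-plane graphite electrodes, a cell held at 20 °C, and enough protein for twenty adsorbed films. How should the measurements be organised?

All the evidence for acid tolerance concerns the free molecule, whereas every measurement will be made on a bound one. Binding exposes a protein to additional forces, and a change in its charge may then push it into a shape from which it cannot return.

Here graphite supplies the surface and acidification changes the charge. Whether this particular protein suffers is unknown. If it does, a single film taken through the series would give shrinking peaks, and every later potential would come from a damaged sample.

A protein that stays folded in acid can still be permanently inactivated by it on an electrode, so the usable range must be measured for this pairing. Begin at pH 6, confirm that the wave is steady, and collect the essential data. Descend in small steps, say half a unit, with a fresh film for each value. Bring each back to pH 6 and calculate recovery as final over initial baseline-subtracted peak area. Give a control film the same buffer swaps at pH 6 throughout. Where recovery falls clearly below the control's, end the series, discard that film, and take no midpoint from a collapsed wave.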